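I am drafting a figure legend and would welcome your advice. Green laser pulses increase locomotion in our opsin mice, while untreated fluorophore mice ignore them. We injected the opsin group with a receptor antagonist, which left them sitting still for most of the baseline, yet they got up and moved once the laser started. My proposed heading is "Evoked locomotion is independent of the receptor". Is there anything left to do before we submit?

Hold that heading until you have tested fluorophore mice under the antagonist. Animals that ignore light when untreated may move in response to it when drugged. Evidence for this is limited, so check on your rig.

Run both groups with drug and vehicle under identical illumination. Calculate light-on minus baseline distance per minute, then subtract the drugged controls' mean change from the drugged opsin mean. Claim survival only if that difference's confidence interval lies above zero. Meanwhile, write that locomotion rose but that a nonspecific light response cannot be excluded.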